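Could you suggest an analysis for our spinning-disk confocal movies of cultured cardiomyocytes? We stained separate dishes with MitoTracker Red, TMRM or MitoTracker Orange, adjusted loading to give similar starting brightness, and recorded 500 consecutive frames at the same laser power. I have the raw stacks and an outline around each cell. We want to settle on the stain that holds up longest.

Base your choice on the fluorescence that remains inside mitochondria. Light damages these organelles, and escaping dye can keep glowing in the endoplasmic reticulum (ER). Your outlines include that dye, so a leaky stain may brighten at first and win undeservedly.

1. Lightly smooth a copy of each stack and recalculate an Otsu threshold in every frame, since mitochondria move and dim.
2. Check that early, middle and late masks keep faint mitochondria and exclude ER. End the curve where they fail.
3. On unfiltered images, measure mean intensity in the mask (M), whole cell (C), cytoplasm outside a slightly dilated mask (O) and cell-free background (B).
4. Plot [M(n) − B(n)]/[M(1) − B(1)] against frame n, beside the equivalent for C. Rank stains by frames to 20% mitochondrial loss and final retention.
5. Score off-target signal separately as (O − B)/(M − B). Confirm any rise with an ER marker.
6. Where resolution permits, score swelling as frames until mitochondrial width grows by 25%.

The masking and ratio are not validated standards, so check that modest threshold changes preserve your ranking.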